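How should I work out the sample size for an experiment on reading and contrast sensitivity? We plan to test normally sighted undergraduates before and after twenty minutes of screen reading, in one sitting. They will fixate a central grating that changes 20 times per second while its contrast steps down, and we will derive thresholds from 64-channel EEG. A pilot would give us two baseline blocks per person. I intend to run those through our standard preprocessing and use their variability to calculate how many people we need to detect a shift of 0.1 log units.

Settle the EEG reference before estimating that variability. Standard preprocessing usually subtracts the whole-head average. With your participants and stimulus, a small occipital reference gives higher z-scores and thresholds that repeat better within a sitting. Required sample size grows roughly with the variance of the difference scores, so avoidable scatter costs you volunteers.

Process each pilot block like this:

1. Repair bad channels. Then, at every time point, subtract (O1 + O2 + Oz + POz + Iz)/5 from every channel. Keep Oz in that mean even though the response peaks there. Its inclusion only rescales the Oz trace, which has no effect on z.
2. Average the one-second epochs belonging to each contrast step as waveforms, then take the Fourier amplitude at 20 Hz. Keep the channels separate, since those five now add up to zero.
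3. Calculate z = (amplitude − noise mean)/noise standard deviation, taking the noise from 13–18 and 22–27 Hz.
4. For each person and condition, select the electrode with the highest mean z across the higher-contrast half of the sweep.
5. Going from high to low contrast, take as threshold the last nonsignificant step for which at least three of the four preceding steps exceed z = 2.33.

Now find the standard deviation, s, of the between-block differences in log threshold. For a paired comparison with 80% power at a two-sided 5% level, n is approximately 7.85 × (s/0.1)². Add a couple of people for the small-sample correction, and allow extra for failed estimates and for individual differences in the effect of reading.

Write the five-electrode reference into both the pilot and the main analysis, and base recruitment on the s it gives you.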